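When does "as good as normal" mean anything? Today I read about a Borrelia mutant that infects immunodeficient mice as heavily as its parent does, probably because both run up against a limit on bacterial load. With fewer bacteria injected, it proves much the poorer coloniser.

I also read about testing how tightly proteins sit in membrane rafts. Cold detergent spares weakly and strongly bound protein alike, and warm detergent dissolves both, so it takes a middling temperature to distinguish them. Each comparison becomes informative near the point where the normal case only just succeeds.

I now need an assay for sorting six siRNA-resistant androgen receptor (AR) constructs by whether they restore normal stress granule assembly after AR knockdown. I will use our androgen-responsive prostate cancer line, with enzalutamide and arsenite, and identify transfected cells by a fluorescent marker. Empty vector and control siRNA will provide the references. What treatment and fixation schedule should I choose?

I will be awarding passes for resembling the control. If the conditions carry even defective cells to a full response, everything passes. Standard 500 µM arsenite would be my oversized inoculum, probably swamping any need for AR. Empty vector would look as good as any construct, and I could not recognise a rescue.

The reading points towards a threshold, but mine must be found with the antagonist present, since enzalutamide lowers it. After 24 hours in 10 µM enzalutamide, these cells form granules at about 20 µM arsenite, which produces none alone. I will confirm that, then fix at 30, 60 and 75 minutes. Knockdown causes only a delay, which fades by 75 minutes and disappears above 100 µM, so I will judge rescue at 30 and 60 minutes. Before scoring any construct, I will require knockdown cells with empty vector to fall clearly behind the control-siRNA cells at those times.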